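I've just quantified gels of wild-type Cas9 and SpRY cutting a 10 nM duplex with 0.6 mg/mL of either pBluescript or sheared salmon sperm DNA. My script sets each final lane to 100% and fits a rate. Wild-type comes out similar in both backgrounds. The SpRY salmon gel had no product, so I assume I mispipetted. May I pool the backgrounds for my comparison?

Scaling to the final lane is common, but it discards the amplitude, where salmon DNA can do most of its harm. Wild-type may have stalled near one fifth cleaved despite its similar rate, and a blank SpRY gel is expected at this dose. Keep the backgrounds apart. Refit product over total target to A(1 − exp(−kt)) with A free, reporting both parameters and a detection limit for SpRY. Then test each DNA at 0, 0.01, 0.05 and 0.2 mg/mL, and compare where both enzymes cut.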